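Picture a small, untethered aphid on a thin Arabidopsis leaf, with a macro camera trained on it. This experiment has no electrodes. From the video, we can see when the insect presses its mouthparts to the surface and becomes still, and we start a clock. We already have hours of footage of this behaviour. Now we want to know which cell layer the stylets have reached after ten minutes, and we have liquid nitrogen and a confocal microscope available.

Most of you would aim the nitrogen at the insect, since that should freeze it fastest. But a stream pushes as well as cools. It tends to sweep the aphid away and drag out the stylets, which were your only pointer to the cell.

So make the leaf a shield. Fasten it, still attached, to a holder that rotates. Let the aphid grip the upturned underside, then turn the leaf gently until the insect hangs below. Film from underneath. At ten minutes, check that the aphid has stayed put, and pour onto the upper face. Cover the leaf immediately with powdered dry ice, then cut it into 95% ethanol at dry ice temperature for freeze substitution. Keep it even if the body later falls off, because the stylets often stay behind.

Even so, budget for only one freeze in two or three leaving stylets in place. Ten specimens will take at least twenty to thirty attempts, plus spares for dissection. The benefit is known from experience on thin melon leaves and has not been measured, so try a small batch first.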